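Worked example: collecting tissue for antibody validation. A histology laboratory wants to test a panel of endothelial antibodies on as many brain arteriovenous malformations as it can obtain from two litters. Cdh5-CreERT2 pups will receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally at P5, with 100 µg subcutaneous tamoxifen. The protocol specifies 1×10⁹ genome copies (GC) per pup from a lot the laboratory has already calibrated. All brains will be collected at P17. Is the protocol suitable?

The protocol is suitable. Dose becomes a problem when mice must reach adulthood with a few separate lesions. That aim calls for about 3×10⁷ GC, giving roughly two per brain, because 1×10⁹ GC gives nearly 60 and reduces survival. Here, however, collection comes twelve days after injection, and plentiful lesions are the goal. Neither adult survival nor wide spacing is required, and a lower dose would only leave less material to stain. The laboratory should inject 1×10⁹ GC as planned, monitor the pups as usual and collect the brains at P17.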